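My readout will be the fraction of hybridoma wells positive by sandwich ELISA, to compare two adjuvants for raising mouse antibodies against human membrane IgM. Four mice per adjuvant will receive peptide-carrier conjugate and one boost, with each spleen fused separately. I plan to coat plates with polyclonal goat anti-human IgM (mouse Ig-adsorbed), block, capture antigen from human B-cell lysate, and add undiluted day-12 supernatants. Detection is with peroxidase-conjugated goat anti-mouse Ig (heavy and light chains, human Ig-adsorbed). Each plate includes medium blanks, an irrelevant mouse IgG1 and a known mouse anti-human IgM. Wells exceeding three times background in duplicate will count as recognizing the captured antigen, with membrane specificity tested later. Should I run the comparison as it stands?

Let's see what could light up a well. Conjugate sticking to the coat or antigen would show in your blanks, and the coat grabbing mouse IgG would show with your irrelevant IgG1. But after one boost, plenty of hybridomas may secrete IgM, and no negative control represents them. Could a coat raised against human IgM grab the mouse version too?

The two μ chains are related, and if the adsorbent was mainly mouse IgG, it may have left the antibodies that recognize both. Your conjugate sees light chains, so it would detect whatever they caught. That only makes it possible. It took experiments to show, on limited evidence so far, that such sera really can keep capturing mouse IgM after adsorption, and your lot may or may not be among them.

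If it is, a well could score just for secreting IgM. An adjuvant that drives less class switching could then win in all four mice without producing more binders.

So I'd change the detection before comparing anything. Switch to an anti-mouse Fcγ conjugate, still human-adsorbed, and compare IgG-positive fractions, accepting that real IgM binders go uncounted. Try an unrelated mouse IgM on coated wells without lysate first. Your old conjugate will reveal any cross-capture, and the new one should stay blank.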